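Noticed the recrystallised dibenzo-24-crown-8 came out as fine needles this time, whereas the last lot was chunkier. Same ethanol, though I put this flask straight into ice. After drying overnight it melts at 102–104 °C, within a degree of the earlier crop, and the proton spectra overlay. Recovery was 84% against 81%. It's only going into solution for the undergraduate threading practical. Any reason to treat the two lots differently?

No, use them interchangeably. Plunging the flask into ice starts many crystals at once, so they come out finer. Your melting point is right for dibenzo-24-crown-8, the spectra match, and 84% against 81% is ordinary variation. Crystal shape makes no difference to threading once the crown dissolves.

Fine needles can be fluffy and prone to static, so pre-weighed vials or a stock solution may save some mess at the students' balance. If you prefer chunkier crystals next time, let the flask reach room temperature undisturbed before icing it.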